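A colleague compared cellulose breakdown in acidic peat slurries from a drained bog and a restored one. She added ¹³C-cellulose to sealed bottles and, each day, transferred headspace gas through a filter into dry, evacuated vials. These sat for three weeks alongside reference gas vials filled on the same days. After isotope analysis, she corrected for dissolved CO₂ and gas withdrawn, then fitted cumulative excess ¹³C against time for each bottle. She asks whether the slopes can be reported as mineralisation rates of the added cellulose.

Her approach is appropriate. A three-week wait becomes a biological problem when the stored sample contains both cells and unused labelled substrate, as a portion of slurry would. Respiration can then continue, sometimes despite mercuric chloride, and the vial ends up with more ¹³CO₂ than it held at sampling. Such experiments need a frozen aliquot from each time point to show whether substrate consumption accounts for the signal.

What she stored was filtered gas. Cellulose is not volatile, so it stayed in the bottle with the peat and its microbes. Nothing in the dry vials could generate further labelled CO₂, and there is no reason to add substrate assays or exclude readings on those grounds. Her reference vials already cover the ordinary concern with stored gas, which is leakage.

She should go ahead with the slopes over the approximately linear period, divide by the cellulose's excess ¹³C atom fraction, and express the rates per gram of dry peat. The two peats can then be compared using one slope per bottle.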